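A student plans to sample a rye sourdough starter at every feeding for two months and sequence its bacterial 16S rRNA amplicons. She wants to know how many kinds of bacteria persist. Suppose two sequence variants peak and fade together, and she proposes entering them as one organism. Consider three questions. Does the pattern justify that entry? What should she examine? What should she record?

**1. Is the entry justified?** Amplicon reads come from gene copies, and one cell often carries several slightly different ones, so matching curves can reflect one organism. Yet on the human tongue, even some variants from different families track almost perfectly. If sourdough behaves likewise, her entry could erase a resident.

**2. What should she examine?** After confirming the correlation in counts and proportions, she should classify both variants with a curated database. She should then BLAST them against whole genomes of those taxa and their relatives, noting the best full-length matches.

**3. What should she record?** Good matches to different taxa, with cross-matches under roughly 90%, mean two entries. A genome containing both permits one tentative entry, provided reads stay near its copy ratio and neither variant is abundant alone. Otherwise, she tracks both. Similar variants lacking a shared genome are counted both ways.

A classmate asks, "Does anyone know why unrelated bacteria would move together?" The reason is unsettled, though a shared microhabitat or close interaction could explain it. Neither would make them one organism, so she should search the genomes before combining anything.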